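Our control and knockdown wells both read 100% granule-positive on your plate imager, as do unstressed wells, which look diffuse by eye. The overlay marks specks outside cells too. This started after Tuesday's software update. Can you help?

The update has most likely reset or changed the spot detection settings, so background noise is being counted as granules. Your experiment is probably fine, and the saved raw images can be reanalysed.

Rerun a plate from before Tuesday through the current analysis. If it now reads 100%, the analysis is at fault. Restore the previous intensity threshold and minimum spot size, confirm the channel, and restrict detection to the cytoplasm mask. Check that a positive cell still requires your usual count, typically at least three granules. Unstressed wells should then read below about 5%.

If the old plate scores normally, compare exposure, gain and binning between runs, then restore them and reimage. Should neither work, send us both image sets and the analysis protocol, and use CellProfiler meanwhile.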